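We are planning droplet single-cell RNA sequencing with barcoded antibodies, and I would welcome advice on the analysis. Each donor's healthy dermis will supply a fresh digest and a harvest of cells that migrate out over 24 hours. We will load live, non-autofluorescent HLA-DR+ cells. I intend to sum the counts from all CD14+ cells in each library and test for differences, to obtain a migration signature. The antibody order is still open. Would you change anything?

Summed profiles arise from whichever cells each isolation delivers, so they reflect cell proportions as well as expression. Your digest will supply CD1c+ dendritic-like and CD1c− macrophage-like CD14+ cells. Your migrated sample can contain little except the CD1c+ kind. Adding everything together could turn that imbalance into an apparent maturation signature, even though you measured cells individually.

Order a CD1c antibody. Identify the two subsets from its signal together with their transcriptomes, bearing in mind that CD1c can dip in culture. Then sum counts by donor, preparation and subset, and compare the CD14+CD1c+ profiles. There is no need to sort the subsets apart, and you should keep the negative cells in the dataset. Remaining differences may still include isolation and culture effects.

Laboratories differ on which cells emerge, and retention is thinly documented. Use flow cytometry on two or three donors to count both subsets in fresh dermis, emigrants including adherent cells, and residual dermis. If the negatives remain in roughly their initial numbers, build the signature from CD1c+ cells. If many migrate, confirm their identity and build one for each subset.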